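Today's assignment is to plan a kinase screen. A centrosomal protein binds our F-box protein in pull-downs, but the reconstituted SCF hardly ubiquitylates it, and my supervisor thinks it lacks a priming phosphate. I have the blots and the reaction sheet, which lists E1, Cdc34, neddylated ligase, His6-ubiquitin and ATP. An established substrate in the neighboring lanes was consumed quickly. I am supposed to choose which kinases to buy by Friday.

The screen assumes that there is something for a kinase to rescue. Do I know that? Those neighboring lanes show that the enzymes work, but His6-ubiquitin can serve one substrate well and another badly with the very same ligase. I could spend weeks trying to repair a weakness that our reagent created.

So my first experiment has four arms: the centrosomal protein and the established substrate, each with 75 µM tagged or untagged ubiquitin. I'll hold Cdc34 and everything else constant, include ligase-free controls, and probe for the substrates themselves. From unsaturated images of the unmodified band, U, I'll compare the early slopes of 1 − U(t)/U(0).

Should our protein alone recover, the weak blot no longer justifies a screen. A similar gain for both would point to a general problem with the tag or stock. If neither gains, priming stays on my list, alongside E2 choice, folding and binding.

The precedent for this tag effect is slim, so I won't assume a rescue. I can still find out before Friday.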